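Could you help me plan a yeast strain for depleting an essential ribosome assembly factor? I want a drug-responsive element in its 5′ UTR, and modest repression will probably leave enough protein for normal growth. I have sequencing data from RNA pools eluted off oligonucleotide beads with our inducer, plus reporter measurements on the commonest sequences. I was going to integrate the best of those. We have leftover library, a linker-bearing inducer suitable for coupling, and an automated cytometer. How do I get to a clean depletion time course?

Your time course depends on switch strength, so widen the search before integrating. Your bead procedure, Capture-SELEX, readily finds switches, but it loses aptamers whose docking sequence is tied up internally. One of those could give the shutoff you need.

1. Start a separate column selection from the unselected library. Preclear on blank resin, bind to inducer-coupled resin, wash with twelve column volumes, and elute with about 500 µM free inducer.
2. Continue for roughly ten rounds. Wash harder once enrichment appears, and counter-select if background retention grows. Freeze each round, since reducing the eluting concentration can remove good switches.
3. Put column rounds six, eight and ten into your reporter, together with capture rounds near five and seven. Adjust these choices to your enrichment curves, and sort for cells that express without inducer.
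4. Test about 100 clones from each pool. Normalise to a constitutive second colour, then calculate untreated over treated expression.
5. As soon as capture keeps returning the same hits, move all remaining effort to the late column pools. This is the decisive step. Columns reward binding alone, so expect most clones to do nothing, and keep going. You need about 3/f clones for a 95% chance at frequency f, or 1,500 for one in 500. Neither a flat median nor a low read count justifies rejection.
6. Retransform outliers, titrate the inducer and try related compounds. Check column hits for annealing to the capture oligonucleotide. Poor annealing suggests that your first selection excluded them.
7. Try different closing-stem lengths and stabilities on the winners, which can greatly improve repression without improving affinity.
8. Integrate the best few, confirm normal untreated growth, and follow protein loss by immunoblot to choose your sampling times. Include an inducer-treated strain without the switch.

The evidence for columns yielding the winner is slim, so carry your best existing candidate along as the benchmark.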